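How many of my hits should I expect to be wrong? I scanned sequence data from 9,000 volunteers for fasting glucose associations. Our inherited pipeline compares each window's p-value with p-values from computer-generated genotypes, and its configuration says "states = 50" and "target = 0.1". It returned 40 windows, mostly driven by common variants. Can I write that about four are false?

Not yet. That setting suggests hidden Markov model knockoffs. When windows are scored by marginal p-values, these can let through more errors than requested, and neither 50 states nor common variants makes you safe. The likely reason is that real null windows track causal neighbors better than their imitations do.

Replace the generator first. Cluster near-duplicate variants, then work along the sequence, regressing each on correlated neighbors outside its cluster and any knockoffs they already have. Fitted values plus shuffled residuals give the knockoff. Produce five sets together.

Calculate −log10(p) with identical ancestry covariates for all six versions. The winner's lead is its score minus the median of the other five. Accept real winners at the smallest lead cutoff where (1 + K)/(5 × max(1, R)) ≤ 0.1, with K and R counting qualifying knockoff and real winners.

The case for switching rests on simulations, so verify your own generator and score as a pair. Simulate hundreds of realistic traits on your genotypes and average the proportion of hits without causal variants, using zero for no hits. If that meets the target, a tenth of your new total is a reasonable rough count. Until then, say the true rate may exceed 0.1.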